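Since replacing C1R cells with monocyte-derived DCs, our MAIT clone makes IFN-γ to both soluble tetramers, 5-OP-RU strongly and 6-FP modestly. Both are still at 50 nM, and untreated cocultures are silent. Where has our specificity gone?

Your specificity is probably intact, and 50 nM is simply too much for DCs. With them, MR1/6-FP tetramer can stimulate at high doses even if it is silent in other formats, while the 5-OP-RU response can be half-maximal at around 1 pM or less and is long since saturated. Why the control rises is unknown, though trace agonist or increased surface MR1 could explain it. Titrate both tetramers in fivefold steps from 50 nM to well below 0.1 pM, and work where 6-FP matches untreated cocultures and 5-OP-RU gives a clear, unsaturated response.

Another candidate is endotoxin in the tetramers, particularly if the MR1 was refolded from E. coli. DCs respond with cytokines such as IL-12 and IL-18, which can drive MAIT IFN-γ without TCR recognition. Silent untreated wells don't exclude this, because the contaminant arrives with the reagent.

On the same plate, test the top few 6-FP tetramer doses with anti-MR1 (26.5, 10 to 20 µg/ml, added an hour ahead), an isotype control, and IL-12 plus IL-18 neutralisation. Blocking could be missed at 50 nM alone. Include matched streptavidin and buffer, and soluble and plate-bound tetramer on the clone alone. Blocking by anti-MR1 indicates MR1 recognition, which lowering the dose should fix, but doesn't prove that 6-FP is the agonist. A response that resists anti-MR1 but falls with cytokine blockade points to contamination, so measure endotoxin and clean up or replace the stock.

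Spin both stocks hard before diluting, since DCs readily engulf aggregates. If no clean dose window appears, try fresh low-endotoxin tetramer, or pulse the DCs for two hours and wash before adding the clone.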